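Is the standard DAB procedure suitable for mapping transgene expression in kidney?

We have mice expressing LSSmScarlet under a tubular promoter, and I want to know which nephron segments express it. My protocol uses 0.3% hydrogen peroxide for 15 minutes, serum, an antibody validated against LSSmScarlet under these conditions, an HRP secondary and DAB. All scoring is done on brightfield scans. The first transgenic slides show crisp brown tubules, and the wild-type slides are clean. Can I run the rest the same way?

Yes, run them as you describe. Peroxide matters for LSSmScarlet when you need the protein to fluoresce afterwards, since even the 0.3% block can leave it completely dark. You are locating it by antibody and scoring in brightfield, so only the epitope has to survive. Your antibody is validated under these conditions, and the brown tubules with clean wild-type controls agree with that. Retain the block, because endogenous peroxidase activity in kidney and residual blood can deposit DAB too, and keep including a wild-type slide in each batch.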